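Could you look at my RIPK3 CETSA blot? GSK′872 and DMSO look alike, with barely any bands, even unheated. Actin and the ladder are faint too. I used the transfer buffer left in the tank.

From your description, poor transfer is my best bet, probably from the old buffer. A faint ladder can't be explained by your samples, so this blot says nothing yet about GSK′872.

1. Stain the membrane with Ponceau and the gel, if you kept it, with Coomassie. Plenty of protein left in the gel confirms poor transfer.

2. Rerun your leftover samples using fresh, cold buffer (25 mM Tris, 192 mM glycine, 20% methanol). Transfer at 100 V for 60 to 75 minutes with an ice pack, prewetting PVDF in methanol.

3. Check Ponceau before blocking. If it's still weak, check the current and replace flattened sponges.

If only RIPK3 stays faint, load more and confirm that your cells express it. Once the unheated lanes are strong, compare the curves. They'll probably still overlap, as GSK′872 can bind RIPK3 without a detectable CETSA shift. If so, test binding with a SYPRO Orange melt of the purified kinase domain, which it does stabilize.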